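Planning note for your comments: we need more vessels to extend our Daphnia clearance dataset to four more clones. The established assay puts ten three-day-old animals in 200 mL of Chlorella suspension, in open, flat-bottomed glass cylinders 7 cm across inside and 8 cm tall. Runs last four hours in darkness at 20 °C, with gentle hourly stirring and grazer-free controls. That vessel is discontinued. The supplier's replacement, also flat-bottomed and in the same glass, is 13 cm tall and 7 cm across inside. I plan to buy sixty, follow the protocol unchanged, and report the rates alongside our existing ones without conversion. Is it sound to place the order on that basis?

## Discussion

The first thing to work out is whether the animals get a different body of water. An internal diameter of 7 cm gives a base of about 38.5 square centimetres, so 200 mL stands about 5.2 cm deep in either vessel. The wetted glass, the surface area and the volume per animal are all unchanged.

That settles most of what could happen to the algae apart from being eaten. Chlorella has the same distance to sink, the same floor to collect on and the same area of the same glass to stick to. Hourly stirring should resuspend it equally, and the Daphnia have the same access to settled cells. Your grazer-free controls continue to account for background changes.

What does change is the empty wall above the water, from about 2.8 cm to 7.8 cm. It could shade the suspension, but you run in darkness. It could slow air movement and reduce evaporation, but over four hours at 20 °C evaporation is already small and is shared by the controls. Oxygen should not become limiting either, since ten juveniles use very little of what 200 mL holds, and diffusion through a few more centimetres of open air is fast compared with transfer through water. The extra glass should make no thermal difference once everything is at assay temperature. You will reach a little farther to stir and sample, which an ordinary rod or pipette allows.

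I can find no plausible route by which the taller wall would shift clearance appreciably, and I am confident the order is sound. Buy the sixty, keep the protocol unchanged and report the new rates alongside the existing ones without conversion.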